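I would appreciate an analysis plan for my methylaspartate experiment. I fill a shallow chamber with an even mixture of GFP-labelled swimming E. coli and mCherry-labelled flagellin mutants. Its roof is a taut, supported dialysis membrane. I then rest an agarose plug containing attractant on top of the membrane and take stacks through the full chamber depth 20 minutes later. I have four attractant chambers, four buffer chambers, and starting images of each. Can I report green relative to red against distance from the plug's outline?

Discarding the red counts near the plug would throw away a valid reference. Non-swimmers mislead when a suspension is loaded around an existing gel, where they can leave an empty band, probably because a stagnant layer is never displaced. Your cells filled the chamber before the source arrived, and the plug sits outside the membrane. Adding it introduces no cell-free layer among them, so go ahead with your ratio.

1. Trace the plug's outline in transmitted light and transfer it to the starting images. Assign each cell a lateral distance from that outline, with negative values beneath the plug.

2. Correct for background and uneven illumination, then count each colour through the whole depth. Include the floor, since non-swimmers gradually settle.

3. Group the counts into bands parallel to the outline. Start at about 10 µm and widen the bands if counts are too noisy.

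4. Choose a distant region where both profiles are level. Its green-to-red ratio accounts for the proportions in your mixture.

5. For each band, calculate enrichment as (green count / red count) divided by (distant green count / distant red count). A value above one means that swimmers are overrepresented there.

6. Apply the same calculation to the starting images, where values should scatter around one. Plot the red density separately at both times as a routine check that placing the plug did not press on the roof and shift the liquid.

7. Process the buffer chambers identically. They reveal any response to the plug itself, such as a change in oxygen supply through the covered membrane.

8. Average the curves for each condition, calculating uncertainty with chambers as the replicates. Report the imaging time and the enrichment within a window chosen in advance.

Enrichment beyond that in the buffer chambers supports attraction to methylaspartate.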